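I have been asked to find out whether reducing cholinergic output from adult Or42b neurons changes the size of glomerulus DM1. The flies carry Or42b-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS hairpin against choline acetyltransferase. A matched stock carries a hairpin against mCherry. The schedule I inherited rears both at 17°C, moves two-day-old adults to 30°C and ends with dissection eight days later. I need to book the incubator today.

Is there any reason to soften eight days at 30°C? There would be if I were blocking output with tetanus toxin light chain. That protein can injure olfactory axons, particularly in young adults and at high expression, so a smaller glomerulus could simply be a damaged one. I would then age the flies first and induce briefly at a lower temperature.

But these flies express a hairpin and GFP, so warming them makes no toxin. What I need is a thorough knockdown, with time for the existing enzyme to turn over. Cooler or shorter induction could leave enough enzyme to give me an uninformative negative result. Eight days at 30°C is a workable RNAi schedule, and I will keep it.

Both genotypes will go into the incubator together, matched for age and sex. I will check the knockdown by staining, acquire stacks with identical settings and outline DM1 with the filenames coded. Then I will compare raw volumes, using one value per fly. I am booking 30°C for the full eight days.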